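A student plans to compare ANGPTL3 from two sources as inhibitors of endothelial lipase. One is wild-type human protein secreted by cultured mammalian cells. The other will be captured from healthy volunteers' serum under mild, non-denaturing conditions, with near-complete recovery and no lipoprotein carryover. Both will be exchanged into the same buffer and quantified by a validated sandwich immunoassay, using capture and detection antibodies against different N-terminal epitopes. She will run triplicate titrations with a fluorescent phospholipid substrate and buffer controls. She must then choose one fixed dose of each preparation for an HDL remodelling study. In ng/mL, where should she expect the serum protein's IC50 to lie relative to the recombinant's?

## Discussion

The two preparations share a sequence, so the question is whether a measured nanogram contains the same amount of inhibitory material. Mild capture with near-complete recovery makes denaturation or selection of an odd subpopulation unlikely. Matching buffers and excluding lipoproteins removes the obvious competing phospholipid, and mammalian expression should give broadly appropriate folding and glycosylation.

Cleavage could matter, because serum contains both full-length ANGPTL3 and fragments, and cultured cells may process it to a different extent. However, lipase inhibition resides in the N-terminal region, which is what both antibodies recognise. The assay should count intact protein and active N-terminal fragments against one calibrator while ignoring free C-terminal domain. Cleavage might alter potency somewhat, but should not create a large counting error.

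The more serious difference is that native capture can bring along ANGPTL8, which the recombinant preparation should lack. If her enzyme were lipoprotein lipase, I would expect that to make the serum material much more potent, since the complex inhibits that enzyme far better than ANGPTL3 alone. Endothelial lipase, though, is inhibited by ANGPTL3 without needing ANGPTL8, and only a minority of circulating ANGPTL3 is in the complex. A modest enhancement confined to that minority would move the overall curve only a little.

That leaves the state of the uncomplexed majority. Counting N-terminal domains measures inhibitor only if those domains are equally active in both preparations. They form coiled coils, and antibodies against two different epitopes will detect a single chain as well as an assembled one. Mild capture would faithfully preserve any difference in assembly.

The rest is empirical knowledge that her design could not have predicted. ANGPTL3 needs to be a trimer to inhibit endothelial lipase. Cultured cells secrete mostly trimers, but the main form in healthy serum appears to be full-length monomer, so her assay will count mostly inactive protein. Monomer inactivity is inferred from mutants tested in vitro, and few donors have been examined, so I cannot give an exact factor.

She should expect the serum protein's IC50 to be substantially higher in ng/mL, probably more than twofold and possibly much more. Equal masses in the HDL study would underdose the serum arm, and could wrongly suggest that native trimers are poor inhibitors.

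I would extend the serum titration to at least tenfold above the recombinant range, and check both preparations on a blue native gel for the difference in assembly. She should then choose each fixed dose from its own curve, preparing enough serum protein for a severalfold higher dose.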